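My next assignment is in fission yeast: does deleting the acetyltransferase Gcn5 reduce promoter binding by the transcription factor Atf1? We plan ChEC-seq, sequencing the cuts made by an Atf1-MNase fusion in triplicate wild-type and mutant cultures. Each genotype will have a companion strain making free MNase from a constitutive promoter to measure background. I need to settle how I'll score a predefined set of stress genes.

Dividing by the companion strain is tempting. In budding yeast, though, Med16 deletion increases signal from MED8-promoter free MNase, and division understates binding insofar as the fusion doesn't follow. Whether our mutant does anything similar is an open question. If it does, I could mistake a higher background for Atf1 leaving.

So I'll compare depth-scaled control signal between genotypes at the scored promoters, and blot for the fusion. If neither changes, I'll divide as planned.

Should only the control differ beyond replicate noise, I'll first try a second score alongside division, without assuming it's better. Within each library, I'll take log2 of the signal in the 500 bp upstream of each start site over that in the 500 bp centered on the transcript's end, then compare genotypes by Wilcoxon rank-sum test. This requires gene ends that Atf1 avoids and Gcn5 loss doesn't selectively open or close. It also requires low, matching control scores, clearly beneath the wild-type fusion's.

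Altered fusion abundance would mean trying rapid Gcn5 depletion and rechecking. Otherwise I'll report what both scores support and take the rest to chromatin immunoprecipitation.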